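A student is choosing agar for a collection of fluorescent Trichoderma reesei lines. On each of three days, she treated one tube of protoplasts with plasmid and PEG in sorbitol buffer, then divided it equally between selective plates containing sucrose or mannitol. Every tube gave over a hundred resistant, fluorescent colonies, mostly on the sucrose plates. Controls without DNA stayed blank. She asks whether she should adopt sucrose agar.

A transformant colony appears only when a protoplast both acquires DNA and regrows. For N protoplasts plated, the expected count is roughly C = N × u × r. Here u is the fraction that survives treatment with usable DNA, and r is the fraction of those that form colonies.

Regeneration assays say nothing about u, which can collapse in the wrong buffer sugar. Thus Ilyonectria can regrow well on sucrose yet need mannitol during PEG treatment. For a fungus without a working protocol, one therefore fixes the plates, crosses mannitol, sorbitol and sucrose buffers with 20%, 40% and 60% PEG, and compares C.

This student, however, divided each tube after a treatment that already works. Her paired plates share N and u, which cancel:

C(sucrose) / C(mannitol) = r(sucrose) / r(mannitol).

The straightforward reading is therefore correct. She should calculate this ratio for each day and adopt sucrose agar if it consistently exceeds one. She can keep her sorbitol buffer and verify the subcultured lines by PCR as usual.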